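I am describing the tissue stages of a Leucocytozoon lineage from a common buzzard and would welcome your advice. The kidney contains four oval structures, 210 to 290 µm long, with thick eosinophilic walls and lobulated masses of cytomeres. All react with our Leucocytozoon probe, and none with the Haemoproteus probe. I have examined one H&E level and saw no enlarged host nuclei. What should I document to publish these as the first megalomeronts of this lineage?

First find out whether those walls belong to blood vessels. Many small meronts lodged in one vessel can produce everything you describe, and hybridization cannot tell stages apart.

Cut serial 2 µm sections, alternating H&E, hybridization and alpha-smooth muscle actin. For actin, retrieve in pH 6 citrate at 97 °C for 20 minutes, then apply clone 1A4 at 1:500 for 30 minutes. Adjust the dilution against the buzzard's normal renal vessels.

Photograph any labeled muscle or pericytes at the wall, flat to cuboidal lining cells, enclosed erythrocytes and branches leading to capillaries. Poorly delimited, grape-like meronts, pale peripherally and dark centrally, also favor a cluster. Require several features, because capsules can contain actin-positive myofibroblasts and ruptured megalomeronts can admit blood.

If staining and anatomy both indicate a vessel, publish intravascular meront clusters, giving cluster diameters and noting occlusion. Claim megalomeronts only if further levels reveal a single host cell with its greatly enlarged nucleus. Otherwise, write "large exo-erythrocytic structure, stage undetermined." The criteria come from scant owl material, so show consecutive levels that readers can judge.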